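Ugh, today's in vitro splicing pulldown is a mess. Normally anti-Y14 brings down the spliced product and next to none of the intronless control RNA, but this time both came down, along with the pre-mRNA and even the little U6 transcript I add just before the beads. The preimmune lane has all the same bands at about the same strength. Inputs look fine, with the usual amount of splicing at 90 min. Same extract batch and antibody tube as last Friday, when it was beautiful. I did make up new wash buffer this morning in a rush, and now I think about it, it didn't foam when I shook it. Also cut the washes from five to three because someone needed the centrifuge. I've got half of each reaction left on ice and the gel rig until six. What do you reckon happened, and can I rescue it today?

You probably left the detergent out of the wash buffer, and fewer washes made it worse. The lack of foam fits, and the equal preimmune signal and late-added U6 both point to RNA sticking nonspecifically to beads or tubes. Your splicing worked, so today is worth rescuing.

Remake the buffer from the recipe, checking the salt as well as the detergent (typically 0.05 to 0.1% NP-40). Spin the saved reactions cold for five minutes to remove aggregates, keep a little as input, and split between anti-Y14 and preimmune with fresh beads and U6 as usual. The complexes should survive a few hours on ice. Bind for an hour, do all five washes, and move the beads to a fresh tube for the last one.

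Allow about three hours to loading, so claim the centrifuge now and pour the gel during binding. If six looks tight, finish the IP and extraction today and leave the RNA in ethanol at minus 20°C for tomorrow.

A blank preimmune lane and no U6 will tell you it's fixed. If both persist, try a fresh batch of beads blocked with BSA and tRNA.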